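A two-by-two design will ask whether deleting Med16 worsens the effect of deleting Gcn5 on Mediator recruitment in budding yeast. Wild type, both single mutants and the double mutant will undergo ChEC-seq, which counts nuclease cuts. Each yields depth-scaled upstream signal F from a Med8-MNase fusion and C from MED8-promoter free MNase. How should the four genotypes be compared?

If a mutation multiplies F by a and C by b, F/C changes by a/b. In budding yeast, Med16 deletion makes b exceed one, so unchanged F reads as loss. The other mutants' b values need measuring. Compare all four controls and blot the fusions, trying rapid depletion if abundance changes.

Now let T be the fusion's signal at unbound gene ends of unchanged accessibility. F/T omits C, although enzyme dose needn't cancel. When only C shifts, calculate both ratios over 500 bp windows and report the gene-set changes they share.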